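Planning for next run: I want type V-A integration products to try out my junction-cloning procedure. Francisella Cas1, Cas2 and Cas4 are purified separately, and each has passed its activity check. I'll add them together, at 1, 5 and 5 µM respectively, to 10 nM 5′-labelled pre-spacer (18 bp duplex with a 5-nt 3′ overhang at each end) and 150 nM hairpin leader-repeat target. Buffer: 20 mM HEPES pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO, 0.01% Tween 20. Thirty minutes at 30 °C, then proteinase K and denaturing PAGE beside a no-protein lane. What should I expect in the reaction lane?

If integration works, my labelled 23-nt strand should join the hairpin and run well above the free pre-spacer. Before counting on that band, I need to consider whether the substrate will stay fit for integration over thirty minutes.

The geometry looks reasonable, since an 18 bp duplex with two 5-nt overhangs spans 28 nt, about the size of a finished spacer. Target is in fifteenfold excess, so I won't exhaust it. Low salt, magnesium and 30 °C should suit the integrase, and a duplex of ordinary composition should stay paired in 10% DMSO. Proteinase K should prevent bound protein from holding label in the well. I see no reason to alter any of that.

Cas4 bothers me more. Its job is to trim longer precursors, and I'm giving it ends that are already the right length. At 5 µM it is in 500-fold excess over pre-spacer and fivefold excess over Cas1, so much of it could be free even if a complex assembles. Two things need settling, then: whether I need Cas4 to cut, and whether it will cut in this mixture. The first follows from the substrate. With 5-nt overhangs and a 28-nt span, it is ready for Cas1 and Cas2 as supplied.

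The second can't be settled by thinking about ratios, and had to be tested experimentally. At these concentrations, Francisella Cas1 suppresses the nuclease activity of separately purified Cas4. The evidence is thin and the mechanism unresolved, but it points to little risk of losing my ends. For an untrimmed precursor, that suppression could prevent integration altogether, and I would need a Cas4-only incubation first or a co-purified complex. Since my DNA is already trimmed, neither is needed.

My forecast is labelled integration products running above the free pre-spacer, with half-site products and probably full-site ones too, and no such bands in the no-protein lane. I'll run the reaction as written and use the products to try out the junction cloning.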